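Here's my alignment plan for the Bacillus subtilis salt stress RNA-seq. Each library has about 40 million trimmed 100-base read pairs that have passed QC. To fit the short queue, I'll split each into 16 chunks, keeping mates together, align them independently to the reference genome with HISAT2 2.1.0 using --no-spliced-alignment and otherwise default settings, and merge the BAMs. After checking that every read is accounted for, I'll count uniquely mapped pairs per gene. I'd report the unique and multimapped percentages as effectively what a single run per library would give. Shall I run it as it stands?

What has to be true for sixteen chunks to match one run? Each pair's alignment must be independent of the other reads in its file. Counting the reads afterwards would not test that, so I need to consider what HISAT2 carries from one read to the next.

Does it learn anything as it goes? By default it remembers splice sites found in earlier reads and uses them for later ones. That could make chunking change the results. But you have turned spliced alignment off, which suits Bacillus subtilis and closes that route.

Could each chunk get a different insert size model? Some aligners estimate one from batches of reads. In this mode HISAT2 uses fixed fragment length limits, so every chunk faces the same pairing rules.

What about ties among the repeated ribosomal RNA operons? The default random choice is seeded from the read itself. Even if a different copy were picked as primary, the pair would still be multimapped and excluded from your counts. Uniqueness is judged against the reference, and every chunk sees the whole genome.

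Could merging distort the totals? Mates stay together, and your accounting will catch lost or repeated chunks. Percentages calculated from the merged counts then have the same denominator as a single run.

I am confident that the unique and multimapped percentages will be effectively the same. Yes, run it as it stands.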